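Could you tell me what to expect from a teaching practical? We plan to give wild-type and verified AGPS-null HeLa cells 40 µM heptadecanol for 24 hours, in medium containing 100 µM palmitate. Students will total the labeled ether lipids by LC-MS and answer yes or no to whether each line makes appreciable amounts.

Your total merges two lipid classes, and a total can mislead when its ingredients respond unequally. Palmitate does have that effect. It markedly lowers labeled ether phosphatidylcholine (PC) in wild type, while barely lowering ether phosphatidylethanolamine (PE). In beta-oxidation mutants it restores only PE, so a sum understates their recovery.

To change your students' answer, though, it would have to erase the wild-type signal or create one in the knockout. Wild type keeps most of its labeled PE, and AGPS forms the ether bond that both classes need. Palmitate cannot replace that enzyme.

Expect a clear yes for wild type, even with its total somewhat reduced, and almost nothing from the knockout. Have the students normalize to internal standards and protein, subtract the signal from dishes without heptadecanol, and add up the products as planned.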